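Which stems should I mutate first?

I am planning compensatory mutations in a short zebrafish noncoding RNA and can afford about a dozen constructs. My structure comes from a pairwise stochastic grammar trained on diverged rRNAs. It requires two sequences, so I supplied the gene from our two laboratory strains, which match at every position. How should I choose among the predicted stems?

Refold before ordering anything. Your grammar may have learned to treat conservation as evidence of pairing, and your inputs are conserved everywhere. Compared with single-sequence folding, expect no more real pairs to be found, while the share of predictions that are correct falls by perhaps five to ten points. You could waste constructs on nonexistent stems.

Choose stems from a run with a homolog of 55–80% identity or, failing that, from the single-sequence grammar. Evidence for this effect is narrow, so check your program by folding known structures alone and against themselves.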